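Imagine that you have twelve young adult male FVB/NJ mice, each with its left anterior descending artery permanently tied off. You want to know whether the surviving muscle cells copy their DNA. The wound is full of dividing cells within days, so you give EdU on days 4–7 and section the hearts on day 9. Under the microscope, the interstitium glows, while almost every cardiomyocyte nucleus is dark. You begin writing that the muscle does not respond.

You labeled too soon. EdU records only the hours after each injection, and these cardiomyocytes reach peak DNA synthesis around days 12–15. Week one gives you a tenth as much or less. Inject 200 µg intraperitoneally each day on days 12–15, harvest on day 17, and score each zone separately. Even then, expect only about 0.5% of border and 2% of infarct cardiomyocyte nuclei to be labeled, so count thousands. Those dates rest on limited evidence, which you can check by staggering four-day windows over three weeks.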